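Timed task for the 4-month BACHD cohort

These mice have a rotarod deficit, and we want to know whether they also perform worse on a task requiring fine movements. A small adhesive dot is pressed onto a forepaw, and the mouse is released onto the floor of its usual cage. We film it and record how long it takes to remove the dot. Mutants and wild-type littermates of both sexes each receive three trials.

Before interpreting a completion time, ask whether poor control could shorten it. That can happen on poles and raised beams, where BACHD mice may finish ahead of controls, perhaps through sliding, poor braking or urgency to escape the height. Here the mouse stands on its cage floor. It has no height to escape and nothing to slide down, and a fumbled attempt leaves the clock running. Use the standard analysis, in which longer times mean poorer performance.

1. Let the mice settle in the testing room for 30 minutes, and move cage mates to a holding cage so that they cannot interfere.
2. Give every animal the same practice, because removal becomes quicker with experience.
3. Use identical dots, apply them with consistent pressure and balance left and right paws across groups. Differences in adhesion would otherwise add noise.
4. Run three trials with equal rests and a fixed limit of 120 seconds. Keep unfinished trials in the record, since dropping them would discard the worst performances.
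5. Score coded videos for time to first contact and time from contact to removal. This helps separate noticing the dot from handling it.
6. Average the trials within each mouse, because the animal is the independent unit.
7. Compare genotypes with a two-sided test in a linear model that includes sex, and give the difference with its confidence interval. If many trials reach the limit, use a time-to-event analysis that accounts for repeated trials, since capped values understate the true times.
8. Report slower removal as poorer sensorimotor performance. If times are similar, report that no deficit was detected on this task.
9. Check any difference in a second cohort before adopting it as an endpoint, because timed behavioral results in this model vary among laboratories.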